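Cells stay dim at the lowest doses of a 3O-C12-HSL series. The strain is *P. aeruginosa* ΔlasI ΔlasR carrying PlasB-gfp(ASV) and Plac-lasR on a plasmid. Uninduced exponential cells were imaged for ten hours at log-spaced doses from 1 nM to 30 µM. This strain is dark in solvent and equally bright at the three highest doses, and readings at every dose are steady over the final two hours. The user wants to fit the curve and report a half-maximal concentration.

A hasty diagnosis would blame the missing chromosomal lasR and throw away a usable experiment. That concern applies when Plac-lasR supplies too little receptor, so that a lasR-deleted host stays dark even with abundant signal. It is why a ΔlasI host with native lasR is the default until complementation is shown. The cassette's performance is mixed across laboratories, and each host and plasmid pairing needs checking with and without signal.

Here the double mutant itself brightens when signal is added. Its only copy of lasR is on the plasmid, so that check has been passed. Keep the strain, read the dim cells as a weak response to low doses, and analyse the series normally.

1. Take an endpoint within the final two hours. GFP(ASV) can have a half-life of roughly six hours in this species, which makes early frames misleading, but these traces have settled at both low and high doses.

2. Subtract the image background and calculate mean cell intensity for each dose. Set one ON threshold from the solvent control and apply it throughout.

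3. Extract growth rates from the same movies. Slower growth raises brightness by reducing dilution, so report any change with dose alongside the curve.

4. Fit F(c) = F₀ + (Fmax − F₀)·cⁿ/(Kⁿ + cⁿ), where c is the dose, F₀ is the baseline, Fmax is the plateau, n describes steepness and K is the half-maximal concentration. A series ending at 1 µM can miss the plateau, but this one extends well beyond that and levels off. As with any imaging data, make sure that the brightest pixels are not clipped.

5. If few points lie on the rising part, add closely spaced doses around K. Use fresh cells, because previously induced ones can remain fluorescent for many hours.

6. Report K with its uncertainty across independent cultures, together with the endpoint and growth conditions. Show fraction ON separately, since it reaches its ceiling before intensity does.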